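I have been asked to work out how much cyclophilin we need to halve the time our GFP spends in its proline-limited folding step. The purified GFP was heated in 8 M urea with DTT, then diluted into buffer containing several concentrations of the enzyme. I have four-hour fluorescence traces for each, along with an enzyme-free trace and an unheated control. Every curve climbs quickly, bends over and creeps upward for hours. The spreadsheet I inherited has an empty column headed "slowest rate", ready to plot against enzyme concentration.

That creep lasting hours catches my eye, because GFP's proline-limited phase should run near 0.15 min⁻¹ and be almost over in twenty minutes. Purified preparations can apparently contain immature protein that refolds and only then forms its chromophore, typically supplying 10–20% of recovery at about 0.02 min⁻¹. If I use the slowest rate, my baseline could be roughly eightfold too low, and I would be dosing an isomerase against an oxidation. Leaving the tail out of the model should also drag the slow folding rate down.

First I will correct for bleaching with the unheated control. Then I will fit each trace to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], leaving k3 free and keeping that term only if the data support it.

Next I need this variant's own maturation rate. I will heat it for 10 minutes at 95 °C in 8 M urea, 1 mM DTT and 5 mM dithionite, which reduces the chromophore. After a 100-fold dilution into the same aerated buffer at 25 °C, without dithionite, I will read at least every 25 seconds initially and continue for five half-times. Fitting F = A[1 − exp(−kmat·t)] gives the rate.

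If k3 matches kmat within uncertainty, I will put it on a separate maturation branch. The folding fractions become A1/(A1 + A2) and A2/(A1 + A2), the maturation share is A3/(A1 + A2 + A3), and my stated yield will exclude A3. A mismatch would send me looking for aggregates or trapped intermediates. Even a match is indirect evidence, which I can check by seeing whether removing oxygen suppresses the tail.

Finally, I will plot k2 against cyclophilin concentration and find where it reaches twice its enzyme-free value. That is the dose they need.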